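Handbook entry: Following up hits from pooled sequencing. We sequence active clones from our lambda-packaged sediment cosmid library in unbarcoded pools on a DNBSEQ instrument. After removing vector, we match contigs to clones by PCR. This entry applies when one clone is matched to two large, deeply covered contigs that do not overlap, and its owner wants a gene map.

1. Obtain long reads from that clone alone, freshly restreaked, and assemble its circle without removing vector. It may contain two separate inserts and two backbones, an arrangement our routine pipeline conceals. Restreaking guards against mixed clones.

2. Do this even when the summed length looks normal. Packaging admits approximately 38 to 52 kb, so 35 kb of insert fits with either one or two 7 kb backbones.

3. Require reads anchored in unique sequence on both sides of each full backbone, because only these distinguish identical copies. Ignore vector depth in the pool, since every clone contributes to it.

4. Digest with an enzyme that cuts each backbone once and spares the inserts. This provides independent confirmation: ordinary cosmids give one fragment, double constructs give two, and the sizes must add up to the assembly.

5. Map and classify inserts separately wherever vector divides them, as they may come from different organisms. Flag edge genes as possibly incomplete, and subclone to locate the activity.

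6. Label unresolved contigs as having unknown linkage, because sharing a clone does not prove a shared origin.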